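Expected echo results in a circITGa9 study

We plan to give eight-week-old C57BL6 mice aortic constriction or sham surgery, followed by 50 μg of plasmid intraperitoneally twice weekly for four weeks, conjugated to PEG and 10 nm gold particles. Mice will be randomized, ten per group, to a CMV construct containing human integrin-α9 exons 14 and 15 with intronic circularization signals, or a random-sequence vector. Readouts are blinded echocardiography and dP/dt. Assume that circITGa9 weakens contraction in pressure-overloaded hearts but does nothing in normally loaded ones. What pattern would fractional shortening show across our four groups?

Your assumption makes the effect of the circle conditional on load, so the construct should separate the constricted groups while leaving the shams alike. Four weeks of effective constriction usually lowers fractional shortening moderately in C57BL6 mice, leaving room for a further fall.

One consideration is that the plasmid first makes a linear transcript, which your random-sequence vector does not control for. To alter the pattern, leftover linear RNA would need to impair normal hearts or offset the circle's effect in loaded ones. A two-exon fragment cannot make functional integrin, and there is no particular reason to expect either action, so I would not change the prediction. Delivery matters more for the size of the effect, since much of an intraperitoneal nanoparticle dose goes to the liver and spleen. Repeated dosing and the stability of circular RNA favour accumulation, and junction-specific PCR on the harvested ventricles would show how much expression you achieved.

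I would expect normal, similar fractional shortening in both sham groups, a reduction with constriction plus control vector, and the lowest values with constriction plus circITGa9. As rough illustrations, these might be 35 to 40% in both shams, 25 to 30% in constricted controls and around 20% with the circle, depending on anaesthesia, band tightness and cardiac expression. That is a surgery-by-construct interaction, and the magnitude of dP/dt should likewise be lower with circITGa9 only in the constricted mice.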